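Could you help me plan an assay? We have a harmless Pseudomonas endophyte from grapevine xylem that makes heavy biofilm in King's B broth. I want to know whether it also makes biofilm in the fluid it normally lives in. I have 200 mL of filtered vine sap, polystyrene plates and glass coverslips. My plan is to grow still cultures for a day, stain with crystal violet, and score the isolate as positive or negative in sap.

A weak stain wouldn't justify a negative score, because the surface can limit biofilm in sap. One Ralstonia strain that makes thick biofilm in rich medium makes little in tomato sap on bare glass or PVC. Coating the glass with carboxymethyl cellulose (CMC)–dopamine raises its coverage about sixfold in the same sap. That benefit isn't established for your organism, vine sap or coated polystyrene, so test it yourself on glass.

1. Compare sap and broth in bare wells, measuring growth as well as biofilm. If sap gives ample biofilm, you need no coating. Otherwise, allow about a week to prepare it.
2. Dissolve sodium CMC at 10 mg/mL in 0.1 M MES, pH 5.5, and add one-third volume of ethanol. Activate for 15 minutes with one molar equivalent of DMTMM. Add 0.7 equivalents of dopamine hydrochloride and stir for one day in the dark at room temperature.
3. Dialyze for two days against 1% NaCl and three against water. Freeze-dry, store at −20°C, and check bound dopamine at 280 nm.
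4. Dissolve the product in water at 20 mg/mL and add 20 µL of 1 M NaOH per mL. Coat coverslips overnight at 37°C and rinse three times with water. Confirm the layer by Calcofluor White staining or a lower water contact angle.
5. Set up coated and bare coverslips in sap at OD600 0.1. Give each surface cell-free blanks, since any dye the coating holds would look like extra biofilm. Incubate for 24 hours at 28°C.
6. Remove the liquid, stain with 1% crystal violet for 25 minutes, and wash three times. Measure coverage in at least ten fields per condition and subtract the matching blank.

If corrected coverage rises with coating, score your isolate on coated glass. If it doesn't, examine nutrients, incubation time and flow before recording a negative.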